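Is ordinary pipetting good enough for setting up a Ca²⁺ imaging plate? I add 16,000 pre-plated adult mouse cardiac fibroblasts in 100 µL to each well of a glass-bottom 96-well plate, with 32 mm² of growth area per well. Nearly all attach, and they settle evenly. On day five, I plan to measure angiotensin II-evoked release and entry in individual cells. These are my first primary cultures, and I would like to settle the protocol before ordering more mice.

Angiotensin II responses in these cells depend on the number of cells per area where they grow. Kept sparse on glass for about five days, they take on myofibroblast features, release weakens and entry can vanish. This happens when a small yield is spread over a large coverslip, and it is why people confine the cells to a tiny drop while they attach.

Your wells are only 32 mm², however. Dividing 16,000 by 32 gives 500 cells/mm², and you report good, even attachment. That is comfortably above the rough guide of 300, so carry on pipetting as you do now.

Replace serum with 0.01% bovine serum albumin at least a day before the experiment. Where neighbors touch, measure a small area within each cell. Apply 100 nM angiotensin II without external Ca²⁺ to see release, then restore 2 mM Ca²⁺ to see entry. The density guide has not been widely tested, so use your first control wells to confirm a brief peak followed by a smaller, lasting rise.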